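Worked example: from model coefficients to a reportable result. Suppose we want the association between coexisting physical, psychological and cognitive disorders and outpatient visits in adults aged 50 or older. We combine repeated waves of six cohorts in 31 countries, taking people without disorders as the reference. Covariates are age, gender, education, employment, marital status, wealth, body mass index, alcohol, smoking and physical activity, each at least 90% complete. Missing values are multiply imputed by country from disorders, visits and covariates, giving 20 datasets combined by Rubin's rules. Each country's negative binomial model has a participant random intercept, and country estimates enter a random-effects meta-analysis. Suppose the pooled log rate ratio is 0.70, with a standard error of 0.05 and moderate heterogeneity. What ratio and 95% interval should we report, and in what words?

Exponentiating the pooled coefficient gives exp(0.70) = 2.01. The 95% limits on the log scale are 0.70 ± 1.96 × 0.05, or 0.602 to 0.798, which become 1.83 to 2.22.

Imputation could distort this if its model were badly wrong, but each covariate is at most 10% missing, and including disorders and visits preserves their relationships with the filled values. As a rough illustration, if adjustment shifts the log ratio by 0.2 and imputation mishandles a tenth of that, the error is 0.02. That is below the standard error of 0.05 and far below the effect of 0.70. Twenty datasets also suffice: even with 30% missing information, efficiency is about 98.5%, and Rubin's rules carry the imputation uncertainty forward.

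Heterogeneity could make the normal interval slightly narrow, but with 31 countries a t multiplier of about 2.04 gives 1.82 to 2.23, a negligible change. The interval describes the average association, and individual countries will vary more widely.

The result can be reported as follows: "Among adults aged 50 or older, coexisting physical, psychological and cognitive disorders were associated with about twice the rate of outpatient visits compared with having none of these disorders (pooled adjusted rate ratio 2.01, 95% confidence interval 1.83 to 2.22), with moderate heterogeneity between countries."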